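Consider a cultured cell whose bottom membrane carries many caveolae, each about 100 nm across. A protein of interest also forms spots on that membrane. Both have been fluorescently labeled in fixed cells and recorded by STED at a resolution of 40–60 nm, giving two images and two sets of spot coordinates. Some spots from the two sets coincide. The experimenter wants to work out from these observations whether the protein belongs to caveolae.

Most people would first compare the overlap with randomized coordinates. That tests whether the two patterns are independent, but they can be linked through a third structure.

Suppose a fraction f of caveolae adjoin clathrin coats. Their probability of showing candidate signal is p(near), and that of the rest is p(far). Overall occupancy is then:

P = f × p(near) + (1 − f) × p(far)

Blur from a protein on clathrin rims raises p(near) alone. A true partner can raise both probabilities. Either can bring P to about 0.2, exceeding randomized and uniform membrane controls, which ignore adjacency. We therefore need p(far), and measuring it requires seeing clathrin and scoring single caveolae. The procedure follows.

1. Internal fluorescence inflates both terms, so unroof. Squirt 2% paraformaldehyde from a 19-gauge needle over cells in 70 mM KCl, 30 mM HEPES (pH 7.4), 5 mM MgCl2, and 3 mM EGTA, and postfix at 4%.
2. Distances must come from one specimen, so combine Atto647N nanobody against the GFP-tagged candidate, rabbit anti-caveolin1 with Alexa594, and mouse anti-clathrin heavy chain with Alexa488. Deplete at 775, 775, and 592 nm, respectively.
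3. Scores depend on the microscope, so run cavin1 as the caveolar standard and dynamin2 as the clathrin-associated standard.
4. Obtain P by counting caveolae with above-background signal within about 75 nm of their centers. Score clathrin and its rims as the competing source.
5. Obtain p(near) and p(far) by splitting at one caveolar radius plus the resolution, roughly 100–150 nm from clathrin's edge. This distance is unvalidated, so vary it.
6. Check that the candidate's radial profile follows caveolin1 across about 100 aligned caveolae. Averages dilute subsets, so examine individuals too.
7. Accept a candidate that follows caveolae and whose p(far) exceeds chance and the dynamin2 value.

Confirm with endogenous labeling. A raised p(near) alone needs correlative platinum replica electron microscopy, and low values cannot rule out sparse, transient, or washed-away binding.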